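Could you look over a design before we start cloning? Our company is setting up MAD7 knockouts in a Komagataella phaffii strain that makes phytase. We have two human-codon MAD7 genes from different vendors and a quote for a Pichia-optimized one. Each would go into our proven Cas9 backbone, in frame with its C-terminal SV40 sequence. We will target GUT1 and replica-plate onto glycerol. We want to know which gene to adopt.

Comparing genes in an unchanged backbone is standard practice, but here it could make both human-codon versions look useless. With the SV40 nuclear localization signal, they may disrupt GUT1 in only a few percent of colonies. The signal from the host's Set7 protein can improve that by about an order of magnitude.

Build each gene twice, ending in either one Set7 signal or one SV40 signal before the stop codon. Choose the best combination, because coding sequence and signal interact. Postpone the Pichia-optimized order, since such recoding can leave you with few transformants and no edits. If you buy it later, try it with both signals.

Keep the promoter and guide constant, count transformants, and score 40–70 random colonies per construct on glycerol. Set7 is the likely winner, although support for that is limited to one guide, locus and promoter, so let your plates decide. Before adopting the construct, try it at other genes with at least two guides each, and confirm frameshifts by sequencing.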